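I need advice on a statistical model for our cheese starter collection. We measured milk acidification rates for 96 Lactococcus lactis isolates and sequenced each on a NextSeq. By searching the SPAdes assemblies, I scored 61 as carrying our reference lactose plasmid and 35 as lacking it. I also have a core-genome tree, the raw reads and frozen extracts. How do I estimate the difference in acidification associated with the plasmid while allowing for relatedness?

Your model needs a reliable carriage column, and the 35 zeros are still provisional. An ordinary SPAdes run can leave no trace of a plasmid in its contigs or graph although the reads could reconstruct it. Carriers hidden in your comparison group would distort the estimate, probably shrinking it.

1. Align trimmed reads from each of the 35 to a combined reference of the plasmid and that isolate's assembly.

2. Divide covered plasmid bases by plasmid length, and median plasmid depth by median chromosomal depth. Choose thresholds from verified carriers and noncarriers.

3. Change the score to present when nearly the whole plasmid is covered at a depth typical of carriers. Matches limited to mobile elements are insufficient.

4. Seek supporting contigs with plasmidSPAdes. It can overlook a plasmid at chromosomal depth, so failure does not overturn positive mapping.

5. Test weak or patchy cases by PCR on the frozen extracts. Keep a zero only when ample reads lack plasmid-specific coverage.

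Now regress acidification rate on corrected carriage by phylogenetic generalized least squares, checking whether scoring unresolved isolates either way changes your conclusion.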